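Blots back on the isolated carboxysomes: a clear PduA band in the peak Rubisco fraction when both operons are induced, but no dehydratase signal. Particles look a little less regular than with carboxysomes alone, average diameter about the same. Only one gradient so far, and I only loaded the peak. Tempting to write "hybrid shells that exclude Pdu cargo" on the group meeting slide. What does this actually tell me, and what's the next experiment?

It tells you that some PduA sediments with Rubisco, and that dehydratase was undetectable in that one fraction. Hybrid shells are plausible, since PduA resembles the carboxysome hexamers, but neither mixing nor exclusion is established. For the slide, I'd write "PduA co-sediments with carboxysomes; dehydratase not detected in peak fraction (n = 1)."

The main alternative is that separate PduA structures, such as empty shells, sheets or tubes, overlap your peak. Loaded Pdu compartments could have banded elsewhere, pelleted or never reached the gradient, since an alpha-carboxysome prep can miss them despite similar sizes and shared shell proteins. The enzyme might also be poorly expressed or below detection, since PduA is abundant and antibodies differ. Slight irregularity at the same diameter fits either hybrids or a mixed population.

Start by blotting any fractions you saved. Then repeat the gradient with four samples: co-induced cells, carboxysomes alone, Pdu alone, and the two singly induced cultures mixed just before lysis. That mixture is the key control because it shows what happens without co-assembly in the cell. Probe every fraction, plus the lysate, clearing pellet and gradient pellet, for PduA, dehydratase, Rubisco and a carboxysome shell protein. Include a dilution series of purified Pdu compartments to check that you would detect dehydratase at that PduA level. Before lysis, set aside half of each sample for the standard Pdu prep (detergent lysis and differential spins), then assay both enzymes and blot both shell proteins in both preps.

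If PduA follows Rubisco only after co-expression, hybrids become the best explanation. If it reaches the same position in the controls, the gradient cannot decide the matter. Either way, follow up by pulling down intact particles through a carboxysome shell protein and probing for PduA, again against the mixed control. Double immunogold labelling of the two shell proteins is a good alternative if the pull-down is sticky.

I'd claim exclusion only once confirmed hybrids lack dehydratase across three preps, despite plenty in the lysate. Even then, limit it to the particles you recovered, as the Pdu prep may yield hybrids that do carry dehydratase. Both preps could miss particles holding both cargoes, so check cells by two-colour imaging. Probe for a second cargo such as PduP too. Dehydratase packaging depends on PduB, so a shell that borrows only PduA may simply fail to recruit it.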